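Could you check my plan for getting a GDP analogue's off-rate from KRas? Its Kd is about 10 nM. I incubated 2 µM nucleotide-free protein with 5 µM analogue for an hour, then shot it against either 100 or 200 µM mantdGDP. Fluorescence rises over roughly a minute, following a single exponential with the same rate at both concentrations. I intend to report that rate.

Go ahead and report it. A slow rise can be misleading when KRas enters the mixer empty, because some of it may need to convert from a non-binding state before taking up probe. Your hour with excess analogue, far above its Kd, has already drawn any such pool into the complex.

Fit each trace to F(t) = F∞ − A exp(−kt) and average k across replicates. Doubling mantdGDP leaves k unchanged, so probe binding is not limiting and analogue rebinding is negligible. The fitted k is the analogue's off-rate.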